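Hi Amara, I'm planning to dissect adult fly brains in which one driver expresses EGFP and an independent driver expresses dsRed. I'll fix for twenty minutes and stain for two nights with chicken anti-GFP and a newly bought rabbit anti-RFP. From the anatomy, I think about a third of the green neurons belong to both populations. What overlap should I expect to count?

About a third if the anatomy is right, but possibly far more. Your count trusts each detector to ignore the other's target. When that fails in one direction, one kind of single positive gets moved into the double-positive column. Here, an anti-RFP that bound EGFP would push your third towards 100%, making distinct neurons seem to share both drivers.

Certain rabbit anti-RFPs do this, turning EGFP-only cells double-positive while dsRed-only cells stay red-only. Many are specific, and the limited evidence from cell culture can't tell us about yours in fly brain.

So dissect flies carrying each reporter alone, and give them both antibodies and the same imaging settings. EGFP-only neurons should have no red above background. If they do, and it disappears without the anti-RFP, change that antibody and repeat both controls before believing any overlap.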